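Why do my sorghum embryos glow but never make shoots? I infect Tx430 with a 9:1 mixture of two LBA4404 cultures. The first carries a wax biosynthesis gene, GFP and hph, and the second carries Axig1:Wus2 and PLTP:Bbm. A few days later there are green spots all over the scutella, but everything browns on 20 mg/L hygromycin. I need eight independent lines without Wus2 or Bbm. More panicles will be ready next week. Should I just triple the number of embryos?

**Best answer:** Change your second vector before spending those panicles. Get one in which the strong maize PLTP promoter drives Wus2 as well as Bbm.

Your green spots show that T-DNA arrived, but they say nothing about whether those cells can regenerate. A cell that took up only your wax construct makes no transgenic WUS and has to get it from a cell nearby. Axig1 is a weak, auxin-inducible promoter. It does the job when Wus2 sits in the regenerating cell, but probably makes too little protein to share. Tripling the embryos could simply triple the brown tissue.

Keep your ratio and selection, and run each culture alone as a control. With the new vector, provisionally assume 0.10 independent, morphogene-free events per embryo. Eight lines then need 80 embryos, or 160 with a twofold margin. Use PCR to remove escapes and morphogene carriers, and compare insertion junctions before counting siblings separately.

The promoter is the likely culprit, though that is not proven. You can check by giving a few spare embryos the old mixture alongside the new.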